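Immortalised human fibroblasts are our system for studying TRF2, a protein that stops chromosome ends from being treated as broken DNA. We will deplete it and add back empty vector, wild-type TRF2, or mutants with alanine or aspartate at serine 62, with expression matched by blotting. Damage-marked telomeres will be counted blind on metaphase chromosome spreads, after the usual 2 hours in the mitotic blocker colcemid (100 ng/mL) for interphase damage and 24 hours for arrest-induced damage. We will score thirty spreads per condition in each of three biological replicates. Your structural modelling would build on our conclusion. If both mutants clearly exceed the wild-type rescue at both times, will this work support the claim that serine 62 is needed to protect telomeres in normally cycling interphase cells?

The claim concerns interphase, yet every cell scored will be in mitosis. Why does a two-hour colcemid sample normally stand in for interphase? Telomeres deprotected before mitosis carry their damage marks into metaphase, while arrest itself takes several hours to deprotect telomeres with normal TRF2. Two hours therefore adds little, and the marks can be read as inherited.

Does that hold for these mutants? Arrest-induced deprotection works by weakening TRF2-dependent protection, so altering TRF2 could shorten the delay. A mutant might protect perfectly well in interphase but give way within an hour of arrest. Collected cells will have spent anything up to about two hours blocked, so that mutant would exceed the wild-type rescue in the short sample and again at 24 hours. A true interphase defect would produce the same pattern. The two time points cannot separate these explanations.

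Would agreement between alanine and aspartate help? Aspartate often mimics phosphoserine poorly, so both substitutions could simply remove the same function. Their agreement would suggest that the residue matters, without showing when. Could unequal expression or incomplete depletion explain the difference? Matched blots, empty vector and wild-type rescue deal reasonably with both. Are the numbers too small? Thirty spreads sample thousands of chromosome ends, and three blinded biological replicates should reveal a clear effect when analysed by replicate. More spreads would only measure the same ambiguous quantity more precisely.

What would settle it, then? If protection fails during normal cycling, damage marks should be visible at telomeres in interphase nuclei that have never met colcemid. If it fails only during arrest, those nuclei should resemble the wild-type rescue.

As it stands, the work would not support the interphase claim. I am confident about the ambiguity, though I cannot say which explanation is true. Add blind counts of 53BP1 or gamma-H2AX foci at telomeres in untreated interphase cells from the same four lines, and I would model an interphase role only if the mutants show an excess there too.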